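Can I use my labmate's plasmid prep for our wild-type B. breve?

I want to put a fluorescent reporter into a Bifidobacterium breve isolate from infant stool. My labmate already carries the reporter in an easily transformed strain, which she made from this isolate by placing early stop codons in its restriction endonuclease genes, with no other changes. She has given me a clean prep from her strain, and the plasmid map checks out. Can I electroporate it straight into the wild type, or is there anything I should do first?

Best answer: Yes, use it as it is.

Borrowed plasmid becomes a concern when it was grown in a different strain, even one of the same species. That strain's methylation may leave your recipient's restriction sites unprotected, and the DNA can transform worse than an unmethylated prep. In that situation you would remake it in dam⁻ dcm⁻ E. coli.

Your labmate's strain, however, came from the very isolate you want to transform, and only its endonuclease genes were changed. Its methyltransferase and specificity genes are intact, so the plasmid already carries the pattern that your wild type recognizes as its own. Passing it through E. coli would throw that protection away.

Start with 250 ng of her prep in 100 µL of cold, washed cells, and hold them on ice for 15 minutes. Pulse for about 5 ms in a 1 mm cuvette at 1.5 kV, adjusting the voltage if needed. Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C, then select for two to three days alongside a no-DNA control.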